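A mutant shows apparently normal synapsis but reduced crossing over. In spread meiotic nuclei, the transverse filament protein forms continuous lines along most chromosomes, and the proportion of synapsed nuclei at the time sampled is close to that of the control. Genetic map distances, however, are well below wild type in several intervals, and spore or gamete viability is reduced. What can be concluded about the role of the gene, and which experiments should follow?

The gene is needed for normal crossover levels but appears dispensable for bulk synaptonemal complex assembly. My best bet is a role in maturing recombination intermediates into crossovers, as for MLH1 and MLH3. However, a moderate shortage of double-strand breaks could look similar, and one time point cannot exclude delayed or nonhomologous synapsis.

I would proceed in this order:

1. Confirm the phenotype with a null allele and complementation, since residual activity might suffice for synapsis.
2. Run a time course of synapsis and divisions, because a prophase delay can let a slow mutant catch up. In budding yeast, use NDT80 cells, since a long ndt80Δ arrest can hide the synapsis defect of a mutant with few breaks. Check that synapsis is homologous using FISH or tagged loci.
3. Measure breaks using Spo11 oligos or, in yeast, hotspot Southern blots in sae2Δ. Fewer breaks indicate an initiation defect.
4. Count Msh4 or Zip3 foci and late markers such as Mlh1. Losing both suggests defective designation or stabilisation, whereas losing only late foci suggests defective maturation.
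5. Measure crossovers, noncrossovers and interference across more intervals, which also detects redistribution. Physical assays avoid the bias of scoring only survivors.
6. Make double mutants with msh4, mlh3 and mus81. No further crossover loss suggests a shared pathway.

Also check whether meiosis I nondisjunction explains the inviability. In yeast, look for excess tetrads with two or zero viable spores.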